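In fly larval tissue given a long pulse of a cell-killing gene and time to recover, a stress reporter lights up the survivors while dying cells stay faint. Advanced death probably depletes the reporter, since dying cells do show it after a shorter pulse and recovery.

Mouse blood stem cells reduce their surface marker CD201 within hours of inflammation. A count that requires CD201 reports depletion, although the cells are still there. In the mice, and probably in the flies, the insult removes the signal used to follow its effects.

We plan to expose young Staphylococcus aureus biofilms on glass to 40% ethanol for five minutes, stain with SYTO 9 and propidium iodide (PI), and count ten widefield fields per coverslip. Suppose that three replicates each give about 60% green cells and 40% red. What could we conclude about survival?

Damage is recognised here by a signal that the damaged cell must supply. Wherever injury can erase such a signal, the worst cases may go unrecorded.

| System | Signal | Cells missed |
|---|---|---|
| Fly | Stress reporter | Those far into death |
| Mouse | CD201 | Those responding to inflammation |
| Biofilm | PI on nucleic acids | Those apparently emptied |

Missed stem cells are counted as gone, but missed bacteria can be counted as alive, making ethanol look too weak. The difference comes from SYTO 9, which also binds the cell perimeter, where PI doesn't displace it. Widefield optics blur the resulting rings into ordinary green dots.

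Conclude that at most 60% of imaged cells survived and at least 40% were damaged, unless extracellular PI staining is substantial. Findings differ between laboratories, so examine your green cells by structured illumination microscopy. Count hollow rings as damaged, and divide the cells with green, PI-free interiors by the total. If half the green cells were hollow, only 30% would be intact. Support any survival claim with colony counts.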